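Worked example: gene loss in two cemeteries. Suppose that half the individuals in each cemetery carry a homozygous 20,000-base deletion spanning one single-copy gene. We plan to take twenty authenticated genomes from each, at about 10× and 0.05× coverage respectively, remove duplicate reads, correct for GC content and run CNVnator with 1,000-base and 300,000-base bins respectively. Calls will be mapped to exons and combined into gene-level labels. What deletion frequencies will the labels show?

The labels will show about 50% in the 10× cemetery and close to zero in the 0.05× cemetery, although the true frequencies are equal.

At 10×, the deletion empties about twenty consecutive 1,000-base bins and is easily called. At 0.05×, it occupies only a fifteenth of one 300,000-base bin, lowering its depth by at most 7%. Assuming reads of roughly 60 bases, that bin holds about 250 reads, with sampling noise of about 16. The deletion removes about 17, which is indistinguishable from noise and far short of the drop that CNVnator needs. Mapping calls to exons cannot recover an event that was never called, so carriers will be labelled as having the gene, creating a false difference between cemeteries.

Instead, count uniquely mapped reads within the known deletion interval in both groups. Even at 0.05×, expect roughly 17 with two copies, eight with one, and almost none with a homozygous deletion. That should identify homozygous carriers well. Treat the shallow CNVnator labels at this gene as missing data.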